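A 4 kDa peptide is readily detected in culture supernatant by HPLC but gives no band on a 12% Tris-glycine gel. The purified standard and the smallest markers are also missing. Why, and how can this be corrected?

The peptide is almost certainly running with the dye front or off the gel. A 12% Tris-glycine gel cannot separate species below roughly 10 to 15 kDa from the SDS front, and the missing standard and markers show that the fault lies with the method.

Switch to a 16% or 16.5% Tris-Tricine gel with Tricine sample and running buffers. Run at 30 V until the sample has entered the gel, then at 100 to 150 V, stopping before the dye reaches the bottom. A 12% Bis-Tris gel in MES buffer is a convenient alternative, though less sharp at this size.

Small peptides also wash out during staining. Skip the water rinses, fix immediately in 5% glutaraldehyde for 30 minutes in a fume hood, then rinse, stain with Coomassie G-250 and destain briefly. Avoid glutaraldehyde if you want mass spectrometry on the band.

Load 0.5, 1 and 2 µg of standard beside a prestained low-range ladder, and photograph the gel before staining. Small markers that are visible then but vanish later indicate washout. If the standard shows but the sample does not, use the HPLC titer to load about 1 µg, concentrating on a C18 cartridge if necessary.

Should the peptide still stain poorly, try silver, or blot briefly onto 0.2 µm PVDF if you have an antibody. HPLC remains the better way to quantify it.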